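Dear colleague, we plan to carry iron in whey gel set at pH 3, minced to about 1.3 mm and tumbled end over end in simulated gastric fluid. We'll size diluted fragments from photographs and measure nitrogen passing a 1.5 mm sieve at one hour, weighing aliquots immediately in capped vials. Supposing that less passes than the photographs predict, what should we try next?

Evaporation is the usual worry in such a balance, but your capped vials and prompt weighing take care of it.

Look instead at the fact that you measure the material in one state and sieve it in another. Whenever preparation pulls loosely attached pieces apart, the measurement describes the pieces, although a barrier meets the whole assembly. Here, dilution could separate fragments that reach the mesh together. Your photographs would then promise too much passage, and you might reject a useful carrier as indigestible.

Whey mince set at pH 3 is sticky, and probably forms clumps that survive gentle tumbling, whereas equally fine pH 5 mince passes completely. So photograph undisturbed digesta before you reformulate. At one hour, pour a spare tube gently into a wide dish, without diluting, staining or rinsing, and photograph it at once. Count whatever moves together on tilting as one object, and report the share of area in objects over 1.5 mm. Then disperse the sample and photograph it again. This pairing is untested, so pilot it. If clumps are responsible, the oversized objects should fall apart into fragments smaller than the mesh.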